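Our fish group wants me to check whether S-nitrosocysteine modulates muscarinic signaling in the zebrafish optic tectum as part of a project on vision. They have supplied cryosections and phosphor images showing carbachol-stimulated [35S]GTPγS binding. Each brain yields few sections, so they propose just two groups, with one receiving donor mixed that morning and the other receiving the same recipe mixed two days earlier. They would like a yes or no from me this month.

Two groups cannot answer this. If the morning batch gives more signal, either it enhanced the response or the older batch suppressed it. The second explanation is realistic, because in rat brain, S-nitrosocysteine left that long in light and air can remove almost the whole stimulated signal, while fresh material increases the muscarinic response. That is a qualitative finding from another species, so I must test fish tissue myself.

With sections scarce, I would sooner drop the older batch than the untreated group. Here is how I will spend the tissue.

1. I will reserve untreated and pH-matched vehicle sections first, with basal and agonist slides for every condition.
2. Even morning-made donor may have decayed, so I will prepare it right before incubation. I need equal volumes of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine, ten minutes of darkness, then 1.5 volumes of 100 mM NaOH. Absorbance near 335 nm will give the concentration.
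3. I will apply it throughout an hour of GDP loading, away from light, with 1 mM EDTA present and dithiothreitol absent.
4. I will express responses as 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal), which allows for shifts in basal binding.
5. A duplicate set will get 1 mM dithiothreitol with the radioligand to test reversal.
6. Further sets will get fresh S-nitrosoglutathione, nitroprusside or 8-bromo-cGMP. If only S-nitrosothiols act, and reversibly, S-nitrosylation is plausible, as is S-thiolation.
7. If the group still wants the older batch, I will score it independently against the step 1 sections at several receptors. One should be insensitive to fresh donor, and I will check whether adenosine A1 fits in fish. Across-the-board loss would disqualify the batch. Only unchanged responses, whatever its color, would let me call it inactive.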